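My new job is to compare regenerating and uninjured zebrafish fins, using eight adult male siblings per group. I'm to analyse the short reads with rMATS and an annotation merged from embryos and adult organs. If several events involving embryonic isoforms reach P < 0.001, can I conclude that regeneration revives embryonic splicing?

Sex and family background would be the first objections, but both groups are males from one family.

I'm less comfortable that my reference describes material I'm not sampling. An entry can be absent and still test as changed, probably because it shares measurable pieces with something that really is changing.

An embryonic isoform might thus collect reads from an adult fin transcript, and I'd see a developmental programme where none had restarted. For zebrafish this is only a suspicion, so I need to check.

The annotation supplies rMATS with its events, and unexpressed isoforms can add both real calls and false ones that survive my cutoff. I'll run the same alignments against isoforms supported in either fin condition, and flag whatever appears only with the merged file. Then I'll verify the embryonic and adult paths separately, requiring split reads at every defining junction, with conditions pooled to preserve true switches. Since that screen is unvalidated, I'll claim revival only for events where RT-PCR also shows the embryonic product rising in regenerating fins.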